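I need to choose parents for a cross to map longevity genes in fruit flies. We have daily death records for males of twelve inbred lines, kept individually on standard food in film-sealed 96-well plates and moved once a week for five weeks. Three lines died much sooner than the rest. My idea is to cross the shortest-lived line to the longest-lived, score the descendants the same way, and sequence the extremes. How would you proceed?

Remeasure the candidate parents with plate changes every 2–3 days before you make the cross. During a week under film, moisture from the food condenses and merges into drops that appear to kill flies. Some lines tolerate this and others do not, so you could spend your sequencing budget mapping survival in wet wells.

1. Revisit your records. For each line and each day since transfer, divide deaths by the number alive at the start of that day. A rate that builds through the week and falls after each move suggests a housing problem.
2. Prepare 96-well plates with about 170 µL of food per well, sealing only when the food is cool and its surface dry. Do not turn to 48- or 24-well plates, which offer no rescue and may be worse for old flies.
3. Cut a cross over each well and transfer by aspirator without anesthesia, preserving positions. Use fans and uniform lighting to keep temperatures even.
4. Run each candidate on replicate plates changed three times a week, replicate plates changed weekly, and conventional vials. Continue for the entire five weeks, and include females if you will score them later.
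5. At every transfer, write down which wells contain droplets and whether dead flies are wet or stuck.
6. Choose parents whose difference persists with frequent changes and agrees with the vials. Distrust a pair whose gap shrinks when plates are fresher.
7. Score all descendants at the interval the more sensitive parent needs, and only then select extremes for sequencing. If labor is short, handle fewer plates at a time.

The evidence behind this covers only males of a few strains. Condensation has not been isolated as the cause, and frequent changes may not recover a full lifespan, which is why the vials are worth including.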